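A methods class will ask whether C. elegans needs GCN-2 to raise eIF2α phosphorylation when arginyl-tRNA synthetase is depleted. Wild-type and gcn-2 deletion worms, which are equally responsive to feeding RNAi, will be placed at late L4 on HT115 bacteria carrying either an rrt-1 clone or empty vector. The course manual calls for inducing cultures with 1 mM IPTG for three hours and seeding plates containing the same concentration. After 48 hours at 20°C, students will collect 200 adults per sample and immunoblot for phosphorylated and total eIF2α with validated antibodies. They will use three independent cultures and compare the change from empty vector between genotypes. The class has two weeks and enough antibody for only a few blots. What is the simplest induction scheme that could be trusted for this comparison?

Is there any reason to depart from the manual? IPTG induces double-stranded RNA production in HT115, and 1 mM in the plates ordinarily sustains it. The three-hour liquid induction may be dispensable, but dropping it saves little, so I would ask first whether anything undermines the comparison.

Could the genotypes receive different knockdowns? They are equally responsive to feeding RNAi, and each culture can supply both. Could developmental arrest leave me comparing different stages? Starting at late L4 largely removes that concern. Could IPTG itself alter phosphorylation? Empty-vector bacteria receive it too, and comparing changes within each genotype accounts for different baselines.

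What else separates the rrt-1 plates from their controls? Those bacteria make a long double-stranded RNA, and induction might slow their growth and leave a thinner lawn. Since food shortage can affect eIF2α phosphorylation, hunger could conceivably mimic synthetase depletion, even in its dependence on GCN-2, while the empty-vector worms stayed fed. Two hundred adults and their offspring eat a good deal in 48 hours. However, this requires the food to run low, which is visible and preventable without changing induction or spending antibody.

Could knockdown be too weak? Two days of feeding on inducing plates is a reasonable exposure, and the wild type provides the internal check. If its phosphorylation does not rise, the experiment is uninformative about GCN-2 rather than falsely persuasive. An IPTG titration would use scarce blots without making that logic stronger.

My choice is the manual's scheme as written: three hours with 1 mM IPTG, then 1 mM plates, treating both clones identically and splitting each independent culture between genotypes. My one precaution is to seed generously enough that every lawn remains ample at harvest. I am fairly confident that phosphorylation will rise in wild type and rise little or not at all in the deletion.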